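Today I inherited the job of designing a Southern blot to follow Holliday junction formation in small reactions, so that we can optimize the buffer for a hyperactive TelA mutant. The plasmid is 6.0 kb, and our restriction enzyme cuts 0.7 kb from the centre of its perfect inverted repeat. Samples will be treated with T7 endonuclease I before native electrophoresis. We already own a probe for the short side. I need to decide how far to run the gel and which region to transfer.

What will the probe actually find? Two-strand cleavage would put its target at 6.0 and 1.4 kb, which would tempt me to let everything below 1 kb run off. That could lose most of my signal. When hyperactive TelA makes junctions at a perfect inverted repeat, this nuclease releases mainly lone arms, apparently cutting every strand, even under gentle conditions. I must keep 0.7 kb on the gel and the membrane.

1. I will draw the map from the arm lengths, a = 0.7 and b = 5.3 kb, marking both as dominant. On a stained gel, the short arm will look weak despite being equimolar.
2. I will add the lesser products, a + b at 6.0 kb, 2a at 1.4 kb and 2b at 10.6 kb. The doubled sizes mean like arms were joined. My probe will miss b and 2b.
3. Reactions will use negatively supercoiled plasmid to favour recombination, with the restriction cut coming afterwards.
4. To validate the assay, I will isolate and digest the slow bands one by one, so that substrate cannot mask the 6.0 kb product. Multimers may yield somewhat more two-arm material.
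5. One control will be isolated junction with no nuclease, since normal telomere resolution also makes a 0.7 kb fragment. Another will be digested unreacted linear DNA, to reveal any cutting at the site itself. If both are clean, release of the short arm fits a genuine junction.
6. For the buffer series, I will transfer from the wells to below 0.7 kb and pair every digest with an untreated lane. Only short-arm signal gained as the slow bands disappear will count towards junctions.

I cannot count on an asymmetric centre to move the signal into larger bands, because even a site with three asymmetric positions can give either pattern. If anyone wants pairing orientation, I will try a time course with less enzyme. The supporting evidence is qualitative, comes from a single lab and leaves overdigestion open, so I will check our own proportions at step 4.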